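An assay suited to strong signals can make a difference of degree look like a difference of kind. Flow cytometry detects the protein LRRK2 in human monocytes, yet the same stain can leave normal mouse cells looking like cells without the gene. The mouse protein exists, as immunoblotting shows, but is probably too scarce to clear background.

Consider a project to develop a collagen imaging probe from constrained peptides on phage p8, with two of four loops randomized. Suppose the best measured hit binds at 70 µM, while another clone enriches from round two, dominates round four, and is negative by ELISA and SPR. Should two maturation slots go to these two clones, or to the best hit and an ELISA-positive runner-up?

All the candidates lie near the edge of measurement, where a modest shortfall erases the signal. The dominant clone resembles the mouse cell, and repeated multivalent selection probably registers what the direct assays cannot. Choosing only positives could therefore waste a binder with ample room to improve. Read counts are weaker evidence than an immunoblot, however, because growth also raises them.

Take the first option provisionally. An early, dominant, assay-negative clone can be the best parent, although the evidence is too thin to say how often. Test whether the confirmed peptide inhibits its binding, which would suggest an overlapping site. Substitute each non-cysteine position with NNK, pan the pooled variants for two rounds, and abandon the clone if omitting target changes nothing. Otherwise, randomize each untouched loop on p8 with the original loops fixed. Then transfer about ten improved clones to p3, retaining those above twice ELISA background.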